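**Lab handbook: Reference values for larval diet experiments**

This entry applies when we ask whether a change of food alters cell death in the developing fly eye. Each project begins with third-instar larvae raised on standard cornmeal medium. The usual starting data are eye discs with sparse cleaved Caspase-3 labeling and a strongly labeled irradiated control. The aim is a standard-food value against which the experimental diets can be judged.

1. **Stain standard-food discs for cleaved Dcp-1 before recording a low value.** Start at 1:200. Caspase-3 staining can miss normal death even when irradiated tissue is bright, so that control cannot validate the baseline.
2. **Keep Caspase-3 staining on separate siblings.** Both primaries are raised in rabbit.
3. **Add phalloidin and take stacks across the furrow.** Dcp-1 may show a band just anterior to it. Check this in our flies, because the evidence is limited and some labs see almost nothing.
4. **Outline the eye field ahead of the furrow on maximum projections.** Including the whole disc dilutes a narrow band.
5. **Divide positive pixels by total pixels within the outline.** Use identical settings and threshold across diets so that labeled areas are comparable.
6. **Verify any signal with combined *reaper*, *hid* and *grim* knockdown, using *optix*-GAL4.** A fall to almost zero supports specificity.
7. **Log two near-blank stains as "little apoptosis detected with either marker under these conditions."** A missing band proves neither that the stain failed nor that every cell survived.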